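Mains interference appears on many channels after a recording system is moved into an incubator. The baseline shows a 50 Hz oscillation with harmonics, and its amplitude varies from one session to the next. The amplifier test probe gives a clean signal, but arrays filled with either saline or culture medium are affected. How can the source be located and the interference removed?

The likeliest cause is the bath picking up the incubator's electrical fields through inadequate shielding or a poor reference connection. A ground loop comes next. The clean test probe suggests the amplifier is fine, but it is much less prone to pickup than a filled array.

Watch the 50 Hz peak with a saline-filled array and briefly unplug the incubator at the wall. If the peak drops, enclose the array and headstage in a ventilated metal box or foil cover connected to amplifier ground. If it doesn't, unplug nearby devices one at a time, including the temperature controller. Noise that disappears on switching off suggests pickup, whereas noise that only disappears on unplugging points towards a loop or the power cord.

Check the reference too, since variable contact would explain the differences between sessions. Clean the pads and pins with alcohol, let them dry, and look for condensation. Then try a grounded Ag/AgCl pellet in the bath. If that cures it, the original reference or its contact is at fault.

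For a loop, run the equipment from one power strip and bring shields and the incubator chassis to a single ground point. Never disconnect protective earth. Tape signal cables in place away from power leads, and keep notch filtering as a last resort, because it can distort waveforms.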